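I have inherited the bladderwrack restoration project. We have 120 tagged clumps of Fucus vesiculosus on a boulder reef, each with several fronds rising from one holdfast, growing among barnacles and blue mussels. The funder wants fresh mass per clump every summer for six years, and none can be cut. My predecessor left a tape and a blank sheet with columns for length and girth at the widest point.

Will I still be able to take that girth in year four? Length times widest girth squared will probably calibrate best, but it needs a clean bundle. If mussels settle in the fronds, I will be taping shells too, and 10% more girth becomes 21% more apparent mass. Tearing the byssus apart would snap the fronds I am following. A calibration on clean clumps would warn me of neither problem.

So I am changing the sheet now. I will record length to the longest tip (L), circumference around all fronds 2–3 cm above the holdfast (c), and fouling, leaving tangles alone. Tape height and tension must stay fixed.

I will measure about 200 untagged clumps the same way, then harvest, clean and weigh them for mass (B). I can then fit ln(B) = a + b ln(L × c) and back-transform with a bias correction.

I expect more scatter, which I accept for a repeatable measurement. The reasoning rests on limited experience with Ascophyllum, so I must check both fit and repeatability in bladderwrack.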